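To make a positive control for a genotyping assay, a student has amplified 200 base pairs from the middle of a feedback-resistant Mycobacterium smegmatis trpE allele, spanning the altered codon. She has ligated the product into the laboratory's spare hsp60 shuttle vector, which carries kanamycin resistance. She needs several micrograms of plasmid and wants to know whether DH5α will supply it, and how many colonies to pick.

A correct colony requires that a cell take up the desired plasmid and then grow while carrying it. The share of correct colonies therefore depends on both ligation quality and relative survival.

Survival can approach zero when hsp60 drives a complete feedback-resistant TrpE in E. coli, apparently because of its uncontrolled catalysis. That is when a ligation should go directly into mycobacteria. Here the insert is only 200 base pairs, enough for fewer than 70 residues of an enzyme roughly 500 residues long. It cannot produce anthranilate synthase activity, so ordinary ligation background sets the odds, and DH5α is appropriate.

She should transform equal amounts of the insert ligation and a vector-only ligation and select on kanamycin. If these give N and B colonies, respectively, the fraction with insert is roughly p = 1 − B/N. The chance of at least one positive among n picks is then 1 − (1 − p)^n. Even when p is one half, five picks give about 97%. She can confirm one by sequencing and grow it for a standard plasmid preparation.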